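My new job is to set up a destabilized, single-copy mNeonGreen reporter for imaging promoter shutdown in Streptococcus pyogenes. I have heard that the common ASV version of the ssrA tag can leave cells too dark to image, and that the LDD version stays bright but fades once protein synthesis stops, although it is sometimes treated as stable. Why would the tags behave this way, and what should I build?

I should separate the behaviour from its explanation. The behaviour is established for one strain, with a strong promoter and exponential growth in RPMI-based medium. At about 300 ms, ASV cells are almost invisible, while LDD cells are only a little dimmer than untagged ones. Three hours after translation is blocked, cultures are down by about 70% with ASV, half with LDD and a sixth with no tag.

The fading is most likely proteolysis directed by the tag. Quicker degradation probably helps make ASV dim too, but that construct might also produce less fluorescent protein in the first place. As for LDD, brightness during growth does not demonstrate stability, because synthesis keeps replacing whatever is lost.

I can choose without settling the mechanism. LDD offers visibility with some turnover, and only the untagged protein will do as a stable control. What remains open is whether single cells fade like the culture and can still be seen after a promoter really turns off.

To find out, I will make LDD, untagged and promoterless strains, all sensitive to spectinomycin, using my own promoter and integration site. I will grow them in my imaging medium to an OD620 of 0.2, divide each culture, and add either 100 µg/mL spectinomycin or water. I will measure cell brightness at that point and in fresh samples three hours on, with the settings unchanged.

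A pass means that blocked LDD cells fall to roughly half and remain above promoterless cells, while blocked untagged cells change little. I would then confirm with one real shutdown, alongside the untagged strain because division dims cells too, and expect to resolve only changes lasting hours. If low brightness is the sole problem, I will increase exposure or expression and repeat. Otherwise I will switch to measuring mRNA.

I will start the cloning with the species' own tag ending in LDD.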